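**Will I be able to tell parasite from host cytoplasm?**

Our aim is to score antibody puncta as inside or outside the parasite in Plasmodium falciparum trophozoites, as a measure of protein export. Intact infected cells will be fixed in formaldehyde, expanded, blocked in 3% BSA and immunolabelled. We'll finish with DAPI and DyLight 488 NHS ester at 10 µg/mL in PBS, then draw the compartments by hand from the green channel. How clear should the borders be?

**Best answer**

Probably less clear than your scoring needs. You're asking a stain with no specific target to define an edge. An edge seen that way depends on contrast with its surroundings, and that contrast can vary with the staining solution even when the specimen is identical.

Your final solution is plain PBS, in which this dye emphasises protein-dense structures. You could end up tracing where dense material stops and calling that the parasite surface. Puncta just inside the parasite might then be scored as exported.

In these gels, the same dye in 3% BSA/PBS delineates the parasite plasma membrane, red cell membrane and nuclear envelope. The outlines are useful enough that subtracting them from DAPI helps separate the packed nuclei of segmented schizonts. How BSA does this is unknown, so don't describe the signal as a lipid stain.

Your block won't produce the effect, because BSA has to be in the dye solution itself. Put the dye, still at 10 µg/mL, into 3% BSA/PBS with your secondaries and DAPI, and shake gently for 2.5 hours at room temperature in the dark. Try this beside your original recipe on pieces of one gel, and look for distinct host and parasite outlines in single slices before you start scoring.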